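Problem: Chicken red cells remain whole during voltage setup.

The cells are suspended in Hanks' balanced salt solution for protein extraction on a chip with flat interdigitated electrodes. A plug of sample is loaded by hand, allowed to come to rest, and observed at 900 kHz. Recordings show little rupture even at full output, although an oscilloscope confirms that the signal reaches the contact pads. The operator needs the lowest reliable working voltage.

Such recordings arise when resting cells in conductive medium are steered by negative dielectrophoresis into the weak field above each electrode's midline. They can survive there at settings that lyse cells swept over the edges.

Connect a pump and retest at a steady 1–2 mm/s, beginning at full output. After several channel transits, look for cells entering, none emerging, and no build-up inside. Decrease in 1 V steps to find the lowest setting that still clears the outlet. Determine this separately for every working speed. Cool between runs, rejecting any that approach 50 °C.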